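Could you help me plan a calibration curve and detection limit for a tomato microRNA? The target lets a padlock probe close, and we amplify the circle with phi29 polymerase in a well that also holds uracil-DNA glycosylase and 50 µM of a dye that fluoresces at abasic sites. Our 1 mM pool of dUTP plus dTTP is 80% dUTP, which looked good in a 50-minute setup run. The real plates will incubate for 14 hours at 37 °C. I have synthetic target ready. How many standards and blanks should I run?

Settle the dUTP fraction at 14 hours before you spend any standards. Your detection limit depends on the calibration slope, and you chose the mix at a time when the ranking is probably different. High fractions tend to lead for roughly 100 minutes, whereas fractions below about 2% finish brighter in long incubations. Quenching between closely spaced dyes may be responsible, although that is unproven.

1. Prepare mixes in which dUTP makes up 0, 0.5, 1, 2, 10 and 80% of the 1 mM pool. Use one modest target concentration and hold everything else constant. Your leading candidate is 1%, or 10 µM dUTP with 990 µM dTTP.

2. Check the dye supply. Possible sites roughly equal the fraction times the amount of pool consumed. At full consumption, your current mix would offer 800 µM sites to 50 µM dye, and anything above 5% would exceed the supply. This is only a guide, especially as dilute samples may consume much less.

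3. Read the sealed plate throughout all 14 hours. Subtract the 0% trace and rank the mixes by their final values. Look for low fractions that keep climbing as high ones level off.

4. If 0.5% wins, add 0.25 and 0.1%. Replicate the best fraction and those on either side, then fix the recipe.

5. With that recipe, run about eight target concentrations in triplicate and at least ten no-target blanks, all read at 14 hours. These blanks must contain the chosen dUTP fraction.

6. Estimate the detection limit as 3.3 times the standard deviation of the blanks divided by the slope in the low linear range. Confirm it with fresh samples near that concentration.

The evidence for the reversal covers just one template and dye, so let your own titration decide how much you gain. Repeat it if you change the probe, enzyme, dye or nucleotide concentration.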